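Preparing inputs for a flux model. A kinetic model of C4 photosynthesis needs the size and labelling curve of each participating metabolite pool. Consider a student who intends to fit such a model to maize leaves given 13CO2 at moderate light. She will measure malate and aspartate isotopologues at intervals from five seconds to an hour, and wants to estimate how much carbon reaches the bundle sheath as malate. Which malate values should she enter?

The choice that matters most is how much malate to exclude as inactive. Convention excludes only what remains unlabelled at the 30–60 min plateau. Some maize malate, however, labels far more slowly than aspartate, and this convention keeps it in the model. The pool may then be about a quarter of total malate where early labelling would suggest a tenth, and the fitted flux rests on that choice.

The preferred starting point uses only samples from 0–20 s. With y as the unlabelled percentage of malate and x as that of aspartate, fit y = a + bx. For total malate T, enter T × (100 − a)/100 as the pool. Remove T × a/100 from the unlabelled amount, keep the labelled amounts as measured, and recompute the percentages. This treats active malate as labelling at aspartate's speed, an assumption that makes the pool too small if shuttle malate is itself slow.

The discrepancy is not consistent across laboratories and can be small, so the student should obtain both estimates with confidence intervals. She should fit her main model with the regression pool, then rerun it with any larger plateau pool as the upper limit on active malate.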